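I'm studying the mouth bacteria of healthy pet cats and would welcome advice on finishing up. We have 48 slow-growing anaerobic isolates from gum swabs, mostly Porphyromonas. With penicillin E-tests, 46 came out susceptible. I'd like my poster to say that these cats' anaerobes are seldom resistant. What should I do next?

Put those 46 through reference agar dilution before making that claim. Include the other two, keep the same breakpoint, and use the agar dilution rate on your poster.

In fastidious anaerobes, strips can make penicillin look more potent than it is, concealing perhaps half of the resistant isolates. Repeating just your two resistant ones would never show this. Support for that proportion is weak, especially for feline isolates, so let your retest settle it.

If the poster must go out first, describe your rate as an unconfirmed strip result that probably understates resistance.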